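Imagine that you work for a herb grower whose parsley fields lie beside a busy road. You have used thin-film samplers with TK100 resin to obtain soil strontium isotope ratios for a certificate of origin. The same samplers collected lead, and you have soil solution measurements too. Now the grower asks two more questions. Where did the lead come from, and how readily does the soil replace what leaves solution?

It is tempting to answer everything from one sampler, but for the replacement question you need to go back with Chelex. Why? TK100 pays for each cation with protons, and acid can knock lead off soil surfaces. You may see three to ten times the native supply, with the greatest excess in weakly buffered ground.

So run both resins under matching conditions. Multiply eluate concentration by the combined binding layer and eluate volume, then divide by the appropriate recovery. That gives mass. Multiply mass by diffusion layer thickness, and divide by the product of diffusion coefficient, window area and time. Divide that concentration by the soil solution concentration, and you have R. Where TK100 comes out clearly higher, believe Chelex.

Might the acid mimic parsley roots? Perhaps, but that is unvalidated. Even the acid mechanism needs checking, by comparing pH at the window and in the bulk soil.

Do keep TK100 for strontium, which Chelex retains poorly against competing cations. Its lead isotope ratios should also serve for tracing, although with mixed sources you should confirm that both resins agree.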